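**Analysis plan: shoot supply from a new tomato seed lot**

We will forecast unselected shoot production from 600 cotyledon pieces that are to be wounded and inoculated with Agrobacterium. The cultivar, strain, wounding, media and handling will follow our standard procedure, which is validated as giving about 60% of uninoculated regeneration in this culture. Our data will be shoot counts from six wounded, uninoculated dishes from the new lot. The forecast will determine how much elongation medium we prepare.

We considered whether an uninoculated pilot is a suitable basis. Discounting one misleads where the full treatment raises regeneration, as in immature Cam139 camelina embryos, whose unselected shoot yield more than doubles when LBA4404/pSB1 inoculation follows pricking. In our culture, the complete procedure is already known to lower regeneration. That loss covers the net effect of bacteria, media and handling together, so the conventional discount is appropriate.

For each dish, we will divide shoots by the number of pieces originally plated, including those that fail. We will average the six values and calculate:

Expected shoots = 600 × mean pilot shoots per piece × 0.60.

We will repeat the calculation with the lowest and highest dish values to give a rough planning range. The result will describe unselected shoots only, and any estimate of transgenic plants will come from selected, screened material. A change of cultivar, strain or procedure would require measuring the factor again.

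As no such change is planned, we will apply the 40% discount and prepare medium for the upper end of the range.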